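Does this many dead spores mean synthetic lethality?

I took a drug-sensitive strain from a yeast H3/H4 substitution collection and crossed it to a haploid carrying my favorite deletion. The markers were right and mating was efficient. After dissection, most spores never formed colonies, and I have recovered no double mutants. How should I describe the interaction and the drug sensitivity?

A histone library strain can become diploid while keeping its markers and its ability to mate. With a haploid partner it forms a triploid, whose spores mostly die from unbalanced chromosome sets. Simple synthetic lethality between two unlinked mutations kills only about a quarter.

Run the stock on a flow cytometer beside haploid and diploid references, or cross it to wild type alongside a control cross. Indiscriminate spore death there suggests ploidy trouble.

The sensitivity needs fresh strains too, because rebuilding can erase or aggravate a phenotype. In a haploid retaining one intact H3-H4 locus, swap your marked allele for a different marker occupying the other locus. Confirm the exchange by markers, flanking PCR and sequencing, then cross in the second locus deletion. Prepare the wild-type control identically, verify ploidy, freeze immediately, and test several independent isolates on and off the drug. Redo your cross with these.

Until sensitivity reproduces and segregates with the allele, ascribe it only to the collection's strain. Such discrepancies are documented for few mutants, so yours could still be real.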